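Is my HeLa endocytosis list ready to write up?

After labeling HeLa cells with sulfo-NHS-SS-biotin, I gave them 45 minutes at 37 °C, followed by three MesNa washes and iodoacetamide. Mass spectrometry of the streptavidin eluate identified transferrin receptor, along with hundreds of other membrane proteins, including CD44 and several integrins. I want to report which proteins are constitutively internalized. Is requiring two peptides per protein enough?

That cutoff could label proteins as internalized when they never left the surface, because biotin missed by MesNa binds the beads too. In HeLa, allow for anything from under 0.1% to roughly 2% surviving. At the upper end, a protein with 2% uptake is half background.

Measure your own values by flow cytometry, using fluorescent streptavidin on fixed, permeabilized cells. Taking unstripped cells as the total, obtain r from never-warmed, stripped cells and f from warmed, stripped cells minus that control. Contamination equals r(1 − f)/[f + r(1 − f)].

If that is too high for your proteins, repeat with an added step after quenching. Incubate the cold, intact cells with 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes. Wash five times so it cannot cap internal biotin after lysis. Either way, subtract an identically handled never-warmed sample peptide by peptide, and distrust marginal hits.

Labs get mixed residuals, and the blocking evidence comes from one group. Check that blocked cold cells resemble unlabeled cells and that internal staining survives.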